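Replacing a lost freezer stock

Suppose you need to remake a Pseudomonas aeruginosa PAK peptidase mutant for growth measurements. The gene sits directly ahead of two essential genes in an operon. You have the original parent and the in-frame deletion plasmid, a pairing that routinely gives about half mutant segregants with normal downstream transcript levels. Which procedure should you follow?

Repeat the usual in-frame deletion.

1. Reuse the plasmid. Dispensable genes ahead of essential ones can resist deletion, judging by practical experience with lbcA, but this allele is easily recovered and preserves downstream expression. That excludes both suspected causes.
2. Isolate integrants and plate them on LB with 10% sucrose, which selects against the sacB backbone.
3. Confirm loss of the vector marker, because sacB mutations also permit growth.
4. Distinguish deletions from wild-type segregants by colony PCR. Expect about half to be mutants, and freeze a verified one.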